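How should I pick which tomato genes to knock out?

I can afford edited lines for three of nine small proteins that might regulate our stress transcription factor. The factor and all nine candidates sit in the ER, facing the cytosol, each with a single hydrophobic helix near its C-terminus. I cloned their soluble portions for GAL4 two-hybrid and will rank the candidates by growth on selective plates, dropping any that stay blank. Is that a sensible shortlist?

Best answer: Don't drop anyone yet. Your clones lack the tail anchors, which can form the binding surface or position the partners, so a real regulator could stay completely blank. Although the reporters are nuclear, anchored ER proteins can interact selectively in ordinary GAL4 assays.

Reclone all ten genes through their native stop codons, with GAL4 domains at the N-terminus, as both bait and prey. Base the shortlist on these. Alongside them, run versions ending just before the helix, so that each pair is tested intact, with either partner shortened, and with both shortened. Score histidine and the stricter adenine selection. Include empty vectors and an unrelated ER tail-anchored protein, since soluble controls cannot expose sticky helices.

Prioritize candidates that grow while their controls stay negative, even if their expressed deletions fail. Confirm them by co-localization and reciprocal co-immunoprecipitation with N-terminal tags before editing plants.

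Support for this approach comes mostly from one transcription factor family, so let your own comparison show whether the anchors matter. Treat remaining blanks as unresolved and try split-ubiquitin.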